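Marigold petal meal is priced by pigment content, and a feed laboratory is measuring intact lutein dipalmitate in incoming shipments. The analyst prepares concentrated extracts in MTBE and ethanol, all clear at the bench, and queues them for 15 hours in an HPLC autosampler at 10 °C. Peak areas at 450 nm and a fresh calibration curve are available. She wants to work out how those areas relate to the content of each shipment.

Converting the areas directly could undervalue shipments injected late. Area measures only dissolved ester, so A = kC, where k is detector response and C is dissolved concentration. If cooling removes a fraction r of the starting concentration hourly, presumably by crystallization, then initially A(t) ≈ A₀ − A₀rt. Regressing area on hours therefore gives percent drift as 100 × slope / intercept = −100r.

Area represents content only when r is near zero. Hold fresh extracts at 20 °C, with 0.1–0.2% butylated hydroxytoluene limiting oxidation. This reasoning is borrowed from zeaxanthin dipalmitate, so verify it by injecting the strongest marigold extract hourly for 15 hours.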